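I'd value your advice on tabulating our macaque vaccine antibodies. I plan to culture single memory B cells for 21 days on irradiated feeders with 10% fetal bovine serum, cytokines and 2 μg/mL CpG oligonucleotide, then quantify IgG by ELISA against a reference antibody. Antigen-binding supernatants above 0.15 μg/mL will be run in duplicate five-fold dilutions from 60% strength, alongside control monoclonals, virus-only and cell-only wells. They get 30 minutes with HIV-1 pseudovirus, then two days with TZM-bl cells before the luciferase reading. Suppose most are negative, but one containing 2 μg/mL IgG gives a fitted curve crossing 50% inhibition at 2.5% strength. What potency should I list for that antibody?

Your conversion depends on the inhibition coming from the antibody, so the crude medium deserves a look first. CpG oligonucleotides usually have phosphorothioate backbones, which can inhibit HIV entry, and spent medium can depress luciferase by stressing cells. However, most of your supernatants contain the same ingredients and are negative even at 60% strength. This one inhibits at a further 24-fold dilution, where CpG is at most 0.05 μg/mL. Shared medium effects cannot reasonably explain that.

The small amount of IgG could also make the concentration unreliable, but 2 μg/mL is about thirteen times your cutoff. It comes from a single clone, and fetal bovine IgG should contribute little to a primate IgG ELISA. A mismatched reference could shift the estimate modestly, but is unlikely to change its order of magnitude. Your dilutions of 60%, 12%, 2.4% and 0.48% also bracket the midpoint well.

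I would list an IC50 of about 0.05 μg/mL (50 ng/mL, roughly 0.33 nM) against that pseudovirus, calculated as 2 μg/mL × 0.025. Note in the table that it was measured in culture supernatant with IgG quantified by ELISA, and use the same dilution convention as for your control monoclonals.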